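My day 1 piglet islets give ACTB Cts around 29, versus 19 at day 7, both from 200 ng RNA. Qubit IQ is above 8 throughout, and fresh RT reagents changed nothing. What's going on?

My best bet is degradation by RNase from acinar tissue, which is plentiful in day 1 piglet preparations and largely gone by day 3. An IQ above 8 doesn't rule that out, so presume day 1 RNA is degraded until electrophoresis shows otherwise. Ten cycles is about a thousandfold, too much for ordinary ACTB regulation. I'd consider these causes, in order:

1. The RNA is degraded, either already or when carried-over RNase meets a warm DNase or RT incubation. Qubit IQ can flatter badly damaged samples, possibly because fragments keep enough structure to bind its dye for large or structured RNA. Wash the islets twice in cold PBS, lyse a small pellet immediately in 1 ml TRIzol, follow with a column, and include RNase inhibitor at 1 U/µl in the RT.
2. An inhibitor came through from the isolation or extraction. This moves up if you use heparin, which survives routine purification and needs heparinase I or precipitation with 2.5 M lithium chloride. For phenol or guanidine, an extra column cleanup usually works.
3. ACTB makes up less of the day 1 RNA, because acinar transcripts dominate and many cells are dying. That could contribute a few cycles, but is unlikely to explain ten.

To separate them, first run RNA from both days on a TapeStation or bleach gel, before and after 30 minutes at 37 °C in RT buffer. You want sharp ribosomal bands or similar RINe values, ideally 7 or above. Then reverse transcribe 200 ng and 20 ng of day 1 RNA, 100 ng of day 7 RNA, and a mix of 100 ng of each.

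A smear from the start means you need a new extraction, while one appearing after incubation means active RNase, so repurify the stock. If the RNA stays intact but the mix runs later than day 7 alone, or 20 ng beats 200 ng, you have inhibition. If everything passes, measure 18S on random-primed cDNA alongside PRSS1. Similar 18S on both days with much higher day 1 PRSS1 points to cell composition.

If fresh day 1 preparations are still degraded, start the comparison around day 3. If day 1 is essential, use short amplicons and treat it as exploratory.

Don't normalize to these ACTB values, since transcripts degrade unequally and the damage can mimic maturation. Once the problem is fixed, test RPL4, PPIA and TBP across both days and use the stablest two.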